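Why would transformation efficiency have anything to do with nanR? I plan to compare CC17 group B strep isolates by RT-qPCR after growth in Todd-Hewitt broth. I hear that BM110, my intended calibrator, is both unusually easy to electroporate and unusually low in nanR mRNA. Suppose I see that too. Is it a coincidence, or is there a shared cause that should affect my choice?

There is a shared cause. BM110 is missing SagCOH1II, a restriction-modification system that roughly nine in ten CC17 isolates possess.

The system blocks incoming DNA that lacks its methylation, so carriers are about a thousand times harder to transform with plasmid prepared from E. coli. It also methylates the cell's own chromosome, including a site just before the nanR start codon, and that mark increases nanR mRNA. Without the system, the plasmid barrier and the boost both disappear. This is why COH1 with SagCOH1II deleted expresses nanR much as BM110 does. The molecular step between the methyl mark and the extra mRNA is still unsettled, but your choice doesn't depend on it.

Against BM110, most of your isolates would look like overexpressers while being ordinary for CC17. Type them for SagCOH1II by PCR, with COH1 as the positive control. Then harvest at matched OD600, normalize nanR to gyrA, and report carriers and noncarriers separately. Put BM110 in the noncarrier group and calibrate to COH1.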